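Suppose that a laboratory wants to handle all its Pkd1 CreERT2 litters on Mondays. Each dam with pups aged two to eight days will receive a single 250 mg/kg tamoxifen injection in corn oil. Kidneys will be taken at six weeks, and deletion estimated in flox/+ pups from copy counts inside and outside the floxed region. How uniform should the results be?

A fixed calendar lets developmental age vary. Where a system is changing quickly, subjects only days apart can respond very differently to the same input, and pooling them disguises an orderly trend as random scatter.

Weight alone would suggest a spread of two- or threefold among these litters. In fact, measured Pkd1 deletion can span tenfold or more. Two-day-old pups give roughly 30%, those aged three to five days about 8%, and eight-day-old pups only 1-2%. The exact values rest on thin evidence and the mechanism is unknown, but the downward trend is better supported. The oldest litters will look uninduced, and the laboratory may blame its injection technique.

For substantial deletion, injections should follow each litter's birthday, on a consistent day 1 or 2. If the weekly schedule must stay, each induction age needs its own measurement at Pkd1, from several litters. The copy ratio should be confirmed at every age with a calibrated assay for the recombined junction, because excised DNA can persist in circular form and register as undeleted. For day 8 litters, that assay should be built for 1% or less, with about 100 ng of DNA per well and enough merged wells to count at least 100 positives.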